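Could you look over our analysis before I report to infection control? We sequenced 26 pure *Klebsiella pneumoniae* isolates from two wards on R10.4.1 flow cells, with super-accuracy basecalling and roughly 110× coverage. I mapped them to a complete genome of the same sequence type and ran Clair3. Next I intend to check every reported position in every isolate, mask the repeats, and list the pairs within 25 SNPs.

Widen your list of positions first. With `--haploid_precise`, Clair3 can discard true SNPs it mislabels heterozygous, and your check cannot find those lost from every carrier. Admitting all heterozygous calls makes accuracy worse.

Call the alignments with PACU too, filter each set separately, and recount their combined sites in all isolates. Write N wherever a clear majority on both strands is lacking. Leave uniquely mapped, normal-depth repeats unmasked, because they hold usable SNPs.

Keep mapping, but validate against Illumina locally, as evidence is limited, and cross-check pairs near 25 using polished assemblies.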